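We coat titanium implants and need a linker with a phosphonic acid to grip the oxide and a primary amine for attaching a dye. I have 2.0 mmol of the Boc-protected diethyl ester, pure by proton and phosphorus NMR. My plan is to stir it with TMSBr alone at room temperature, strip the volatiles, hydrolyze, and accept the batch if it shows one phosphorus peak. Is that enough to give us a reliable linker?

Your linker could emerge partly N-ethylated and still show one phosphorus peak. Ester cleavage generates ethyl bromide while the amine loses its Boc group, and leaving out base does not guarantee protective protonation.

Start with 3-mercaptopropyl silica (6–8 mmol of thiol) and triethylamine (6–8 mmol) together in dry acetonitrile to intercept the ethyl bromide, then add TMSBr. Afterwards, filter, evaporate, hydrolyze and desalt.

Support for this comes only from piperidines, so pilot it on your linker. After desalting, look for N-ethyl proton signals and material 28 mass units too heavy.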